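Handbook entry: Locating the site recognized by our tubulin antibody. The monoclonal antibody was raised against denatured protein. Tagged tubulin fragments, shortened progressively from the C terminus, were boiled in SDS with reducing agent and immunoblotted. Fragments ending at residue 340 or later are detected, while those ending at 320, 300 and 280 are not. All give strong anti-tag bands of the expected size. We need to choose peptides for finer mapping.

Place the epitope's C-terminal boundary between residues 320 and 340, and order peptides around that interval. Deeper cuts are needed when activity depends on folding, as with a structured RNA whose partly trimmed domain may disable a core that is still present. These fragments were denatured, and the antibody recognizes denatured protein, so loss of signal can be read directly as loss of needed residues.

1. File the anti-tag blot with the antibody blot. It shows that the negative fragments were expressed and transferred.

2. Use the fragment ending at 340 as the positive control, because it is the shortest one detected. Further truncations to look for a returning band are unnecessary.

3. Order overlapping 15-residue peptides, offset by three residues, covering roughly 305–340. The epitope may begin before 320 even though it ends after it.

4. Test them alongside an unrelated peptide to establish background. The sequence shared by the reactive peptides locates the site.

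5. Substitute residues within that shared stretch one at a time, since truncation gives limits without identifying individual contacts.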